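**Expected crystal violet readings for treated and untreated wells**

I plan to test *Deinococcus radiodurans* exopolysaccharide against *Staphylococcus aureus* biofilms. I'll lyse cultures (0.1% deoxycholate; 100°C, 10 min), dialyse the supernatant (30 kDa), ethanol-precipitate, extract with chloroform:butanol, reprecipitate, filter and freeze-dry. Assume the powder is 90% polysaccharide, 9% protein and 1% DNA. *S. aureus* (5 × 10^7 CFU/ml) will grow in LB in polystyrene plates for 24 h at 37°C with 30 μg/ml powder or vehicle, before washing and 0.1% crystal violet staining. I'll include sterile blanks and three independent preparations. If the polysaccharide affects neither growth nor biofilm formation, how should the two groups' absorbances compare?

Let's follow a staphylococcal cell into a treated well. It meets 27 μg/ml polysaccharide, which we are assuming does nothing, plus 2.7 μg/ml protein and 0.3 μg/ml DNA. Over the first hours it divides and attaches, then it reaches stationary phase and spends the rest of the day in whatever matrix it has built. Could those two impurities change that history?

The protein would matter if it included an active protease or nuclease, since small amounts of either can loosen a biofilm. But it has been boiled, precipitated and shaken with chloroform and butanol, so much surviving activity is unlikely. As food or as a surface coating, it is competing with roughly 15 mg/ml of tryptone and yeast extract. DNA can strengthen the matrix, but we are adding only about 60 ng to a 200 μl well, where a dense culture will release its own. Neither should give our cell a noticeably different day.

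Might it meet leftover deoxycholate? Bile salts can alter biofilm formation, and micelles can dialyse slowly. However, 0.1% is around or below the concentration at which micelles form, and the detergent also stays largely in the ethanol at both precipitations. Even an unnoticed 1% of the powder would give only 0.3 μg/ml, far below the levels expected to stress the cell.

Finally, we wash away the medium and add dye, which stains the attached cells and their matrix. Acidic polysaccharide and DNA can bind crystal violet too, but the well received only about 6 μg of powder, and most leaves with the washes. The remaining film should contribute little beside an established biofilm, and sterile blanks containing powder would reveal it.

We should therefore expect essentially equal blank-corrected absorbances, with a treated-to-vehicle ratio near 1 for all three preparations, within ordinary well-to-well scatter.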